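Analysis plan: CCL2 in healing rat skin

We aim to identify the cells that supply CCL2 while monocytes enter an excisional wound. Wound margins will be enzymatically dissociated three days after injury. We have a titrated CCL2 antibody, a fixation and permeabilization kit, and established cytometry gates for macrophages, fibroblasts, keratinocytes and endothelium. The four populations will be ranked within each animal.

Ranking by permeabilized staining would credit cells for any CCL2 they had merely bound. Such binding survives brefeldin A and gives specific staining that passes an isotype comparison. We will therefore proceed as follows.

1. Maintain brefeldin A through dissociation and incubation, for roughly four hours overall.
2. Prepare paired tubes with identical antibody, dose and acquisition settings, each with its own background control. Tube S receives antibody while cells are intact and chilled, before fixation and permeabilization. Tube T receives it afterward.
3. From background-corrected medians, compute T − S as internal signal and S/T as surface fraction for every population in every rat.
4. Check these approximations, which fixation affects, in a third tube whose surface epitopes are blocked with the unlabeled clone before internal staining.
5. Rank on T − S, and require supporting Ccl2 qPCR from each sorted population before declaring a source, because receptor-bearing cells can internalize CCL2.

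This correction is unvalidated, and its rationale comes from CXCL12 in one tumor model. If S/T proves negligible in wounds, surface capture will matter little to the ranking.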